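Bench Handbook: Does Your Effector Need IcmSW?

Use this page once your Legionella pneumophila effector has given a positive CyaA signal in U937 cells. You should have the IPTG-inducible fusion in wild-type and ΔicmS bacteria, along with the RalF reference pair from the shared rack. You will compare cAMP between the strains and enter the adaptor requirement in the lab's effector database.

1. Blot hourly samples for DotL. The mutant degrades this coupling protein on entering stationary phase, weakening even adaptor-independent export, so simply matching growth phases is insufficient.
2. Induce for about 2.5 hours from early exponential phase. Dot/Icm already works then, and IPTG provides the fusion.
3. Collect both strains in late exponential phase, before DotL drops. Waiting for peak motility can create false dependence.
4. Assay RalF alongside, because it needs no adaptor. If its mutant signal falls despite equal expression, repeat with an earlier collection.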